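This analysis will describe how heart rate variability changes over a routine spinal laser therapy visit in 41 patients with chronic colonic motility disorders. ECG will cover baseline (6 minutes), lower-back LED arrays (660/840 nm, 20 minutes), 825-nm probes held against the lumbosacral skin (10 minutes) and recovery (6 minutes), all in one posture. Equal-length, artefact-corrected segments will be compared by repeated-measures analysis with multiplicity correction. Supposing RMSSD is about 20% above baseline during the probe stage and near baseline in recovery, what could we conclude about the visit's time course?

If this description proved wrong despite fixed posture, equal segments and artefact correction, the fault would have to be something that changed measured RMSSD in one stage without a matching change in the heartbeat. Probe handling could do that by disturbing the ECG and leaving small errors in beat timing. However, the probes are on the lumbosacral skin, away from the usual electrode sites, and R peaks are sharp. Since independent errors add in quadrature, raising an illustrative RMSSD of 30 ms to 36 ms would require about 20 ms of extra noise in successive differences. That is implausible across 41 cleaned recordings.

Touch, expectation, altered breathing or time spent resting could also raise RMSSD, quite possibly by the whole 20%. These would matter greatly if the rise were attributed to the light. The stated aim, though, is to describe a routine visit, and they are all part of that visit, so a rise produced by them would still be correctly described. Steady settling with rest also fits poorly with a return to baseline in the same posture.

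Provided the corrected comparison supports the difference, the conclusion is that RMSSD rose transiently, standing about 20% above baseline during the probe stage and returning to near baseline within the six-minute recovery. This is consistent with a brief increase in vagally mediated heart rate variability. The LED-stage values will show whether the rise began earlier, and the recovery confidence interval will show how complete the return was. That time course stands as a description of the visit, without identifying which component produced it.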